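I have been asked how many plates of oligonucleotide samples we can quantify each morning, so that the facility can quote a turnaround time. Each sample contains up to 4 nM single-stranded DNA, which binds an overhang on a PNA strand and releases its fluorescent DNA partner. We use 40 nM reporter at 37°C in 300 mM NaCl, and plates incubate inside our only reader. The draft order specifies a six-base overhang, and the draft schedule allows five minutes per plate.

My plate count depends on the reaction time, and five minutes assumes all-DNA behavior, where six toehold bases give about 10⁶ M⁻¹s⁻¹. Displacement from PNA is much slower. It keeps accelerating through ten bases and even then only approaches 10⁵ M⁻¹s⁻¹, so I will order ten.

With excess reporter R, 90% signal takes 2.3/(kR). That means ten minutes optimistically, or 32 minutes at a cautious k of 3 × 10⁴ M⁻¹s⁻¹. I will provisionally quote five plates per three-hour morning. These rates rest on one sequence family, so I will time our probe before promising anything.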